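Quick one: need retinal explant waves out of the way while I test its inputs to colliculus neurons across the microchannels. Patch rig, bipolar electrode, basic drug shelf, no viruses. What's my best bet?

Put low-calcium, high-magnesium saline on the retinal side only, and stimulate the axons at the channel entrances. Start with about 0.2 mM calcium and 6 to 8 mM magnesium. This suppresses synaptically driven waves, while the axons still conduct and their terminals release normally in the collicular bath.

Keep the collicular fluid level higher, allow 15 minutes, and confirm with a cell-attached ganglion cell recording that the waves have stopped. Then hold collicular neurons near −70 mV and give 100 to 200 µs pulses every 10 to 20 seconds, looking for fixed-latency EPSCs with under 1 ms of jitter.

- If waves persist, add retinal-side blockers. Use a nicotinic antagonist such as 100 µM curare for mouse tissue at roughly P0 to P10, or 20 µM CNQX plus 50 µM D-AP5 for older tissue. Combine them if the stage is uncertain.
- If the colliculus reverberates, raise its calcium and magnesium to 4 mM each.
- If you cannot keep the baths separate, cut the explant away just before recording and stimulate the remaining axons promptly.

Avoid TTX during testing, even on the retinal side alone, because it blocks the axons you need and the higher collicular level may not protect them. Do apply 1 µM on the retinal side at the end. A surviving response suggests current is spreading along or across the channels.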